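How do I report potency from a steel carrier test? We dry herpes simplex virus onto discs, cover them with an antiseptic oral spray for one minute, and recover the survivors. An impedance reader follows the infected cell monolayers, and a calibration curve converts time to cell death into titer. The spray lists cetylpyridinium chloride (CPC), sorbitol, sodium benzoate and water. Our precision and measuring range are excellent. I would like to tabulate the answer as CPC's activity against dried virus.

Label that row with the spray's name. Benzoate can weaken CPC, so the compound alone is probably more potent. Any suppression happens on the disc, and even a perfect reader only measures what survives it.

For a CPC value, treat additional discs with CPC alone and with CPC plus the spray's level of benzoate. Run the spray alongside, keeping CPC concentration, pH, soil and timing equal. Less killing after the addition shows inhibition. If both solutions leave nothing detectable, shorten the exposure. Evidence for this interaction is limited, so these discs also check whether it holds in your system.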